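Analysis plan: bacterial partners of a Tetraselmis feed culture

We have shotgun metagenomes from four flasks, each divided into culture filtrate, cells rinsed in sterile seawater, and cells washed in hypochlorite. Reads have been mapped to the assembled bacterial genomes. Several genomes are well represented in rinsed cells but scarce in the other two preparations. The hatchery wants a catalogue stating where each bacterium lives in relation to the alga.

Genomes enriched in rinsed cells relative to filtrate will be catalogued as "closely associated, location unresolved," with their percentages of bacterial reads before and after hypochlorite.

We will not assign a surface location from depletion or convert the ratio into an internal proportion. A bacterium living inside algae can drop from roughly a third of bacterial reads to below 5%. Bleach may damage DNA within the host, or the bacterium may have a plentiful extracellular stage. Either effect would precede library preparation, so shotgun sequencing inherits the ambiguity, as does every replicate flask.

Each genome will be placed phylogenetically, and members of obligately intracellular groups will be imaged first. We will also screen 18S sequences for alternative hosts.

Locations will be assigned only after taxon-specific fluorescence in situ hybridization, with an antisense control and orthogonal confocal views of many cells.

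The evidence behind this precaution is narrow, and internal DNA damage is unproven, so we will apply no correction factor. Surface bacteria also decline after bleaching, and imaging may support either location.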